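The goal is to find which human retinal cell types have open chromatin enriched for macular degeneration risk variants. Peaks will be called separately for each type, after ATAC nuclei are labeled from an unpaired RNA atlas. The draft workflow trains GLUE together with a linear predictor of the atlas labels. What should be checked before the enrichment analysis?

Fix the labeling first, because misassigned nuclei mix the peak sets being tested. Training on RNA labels costs GLUE accuracy on ATAC cells. It helps scDML considerably but offers most deep integration methods no clear advantage.

Remove the predictor, integrate, and label each nucleus by a vote of its 30 closest RNA cells. Restore it only if it improves balanced accuracy on held-out annotated ATAC nuclei by more than reruns with different seeds differ, without added overconfidence on types the atlas lacks. Until then, call peaks using the unsupervised labels.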